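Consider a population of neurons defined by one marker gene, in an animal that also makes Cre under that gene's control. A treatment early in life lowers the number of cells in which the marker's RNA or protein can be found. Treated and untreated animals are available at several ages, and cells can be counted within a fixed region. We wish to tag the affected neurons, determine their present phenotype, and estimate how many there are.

Marker staining and viral recombination depend on different molecules. Staining requires detectable marker, whereas recombination requires sufficient Cre protein, which may survive after transcription stops or be maintained by undetectable transcription. Marker loss therefore need not end viral access.

It follows that the original population splits into four groups. There are M cells with both marker and Cre, R cells with Cre alone, cells with neither, and dead cells. A Cre-dependent virus can reach M + R without a reporter allele. Marker staining sees only M, so R must be measured by staining Cre.

First, obtain specificity, M/(M + R), in age-matched controls. This establishes the baseline mismatch.

Second, and most importantly, measure f = R/(M + R) in each treated and control animal at the injection age, pairing Cre with marker protein and separately with transcript. If treatment merely moves cells from M to R, then f rises while M + R stays constant. That pattern indicates access. Repeating the measurement across ages defines the window.

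Third, because R may dwindle, inject promptly with a fast vector. Herpes simplex vectors express within days, compared with weeks for peak AAV expression.

Fourth, count all labeled cells before classifying marker and transmitter phenotype. Labeling means that a transduced cell had sufficient Cre between injection and collection, and it does not date marker loss. Keeping only marker-positive cells removes the affected group by construction.

Finally, let L be the labeled, marker-negative count and e the fraction of Cre-positive cells that the vector labels. Then:

Accessible affected cells ≈ (L in treated animals − L in controls)/e.

Compare this with the decline in marker-positive cells in the same region. Check leak in Cre-negative animals, and death through apoptosis staining and neuron totals. A remaining deficit suggests that cells escaped labeling.

Nothing here guarantees that treatment enlarges R. Evidence is slight and confined to neonatal mice, and long-silenced cells may lack Cre. If staining finds none retained, inject sooner or label the lineage permanently.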